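Two yeast strains that grow equally well are easily misread as splicing equally well. When growth depends on a spliced reporter gene, a little product is enough. With a moderately efficient reporter, a splicing mutant can therefore grow although a blot shows that it makes much less protein.

Bacterial sensor kinases invite the same error. A variant with badly reduced activity may still drive a downstream reporter fully, and its defect appears when the purified protein's phosphorylation rate is measured. Both biological responses are satisfied by a fraction of the normal supply.

**Exercise**

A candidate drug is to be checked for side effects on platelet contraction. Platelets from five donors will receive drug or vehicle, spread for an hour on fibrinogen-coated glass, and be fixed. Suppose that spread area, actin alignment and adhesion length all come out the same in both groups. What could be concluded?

**Solution**

Near-complete myosin inhibition would be unlikely, but a substantial partial loss would remain possible. Myosin activity corresponds to splicing or phosphorylation, and cell architecture to growth or reporter output. Platelets can lose half their traction and still look normal, apparently because assembly demands little force. The drug might thus be cleared wrongly.

Fixed cells offer no reaction rate to measure, but mild myosin inhibition is known to loosen their molecular packing. Repeat the comparison with 3 µM blebbistatin as a benchmark, staining and imaging each donor's samples together. By STED, look for less actin intensity per bundle width and dimmer myosin IIA clusters. By STORM, look for vinculin nanoclusters of greater area and lower density. Packing is indirect evidence, so confirm any change in force on micropost arrays.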